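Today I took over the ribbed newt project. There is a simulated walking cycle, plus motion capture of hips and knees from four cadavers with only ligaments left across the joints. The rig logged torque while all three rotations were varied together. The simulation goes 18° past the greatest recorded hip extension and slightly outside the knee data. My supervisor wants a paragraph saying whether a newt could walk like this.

My first instinct is to say no, since removing flesh increases mobility. But that assumes these four preparations bound every living newt. Normal salamander steps can exceed cadaver extension by something like 20°, and the cadavers themselves can be 40° or so apart. Support for those magnitudes is slight and the cause is unsettled, so I need checks of my own.

First I will confirm that the axes match and tabulate every newt's limits, noting the other two rotations at each. I want endpoints as well as totals, because an equally wide range could sit further toward extension.

Next come the logs. Did the operator visit this region often, and at what torque did they stop? Were independently moving bones fixed together? If the tissue allows, I will push harder, throwing out any trial with slackening or tears.

Then I need a proper distance, since subtracting Euler angles can mislead. With simulated rotation matrix A and sampled matrix B, I will minimise arccos((trace(AᵀB) − 1)/2) over the samples, separately for hip and knee.

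For comparison, I will measure each newt against the other three. Even with unbiased measurements, a fifth animal beats the maximum of four with probability 1/(4 + 1), or 20%. This exercise cannot tell me whether all four were pushed too little.

The strongest test is a full stride of living bone poses, so I will request biplanar X-ray video. I cannot guess those poses from the middle of the cadaver range, or assume that rotations combine similarly.

I will also run the model with recorded and loosened limits and show both. Interpenetration, disarticulation or an excess dwarfing plausible variation would justify rejection. If the excess instead resembles the differences among newts, my paragraph will state its size and explain that the gait remains possible, with confirmation awaiting in vivo kinematics.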